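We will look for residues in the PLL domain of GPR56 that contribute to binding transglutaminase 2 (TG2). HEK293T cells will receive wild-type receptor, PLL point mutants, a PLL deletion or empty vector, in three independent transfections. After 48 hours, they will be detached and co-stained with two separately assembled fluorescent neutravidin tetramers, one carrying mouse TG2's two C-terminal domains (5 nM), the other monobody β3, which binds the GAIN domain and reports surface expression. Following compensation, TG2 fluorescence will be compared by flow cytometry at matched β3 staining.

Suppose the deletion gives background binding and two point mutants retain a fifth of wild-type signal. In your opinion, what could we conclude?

The first thing that could mimic lost binding is poor delivery of a mutant to the surface, but comparing cells at matched β3 staining deals with that. β3 binds outside the mutated domain, so it should report all the constructs, including the deletion. Interference between the probes is also an unlikely explanation. Biotin dissociates too slowly for separately assembled tetramers to swap much cargo during staining, and any steric competition should be similar for wild type and point mutants.

A substitution could also disturb the PLL fold while leaving the GAIN epitope intact. Reaching the surface offers some reassurance against gross misfolding, though it cannot exclude a local change. This would be a serious concern for a buried residue, a disulfide cysteine or a glycosylation site, and a much smaller one for an ordinary exposed side chain. It limits whether you can call a residue a direct contact, but your aim is to find residues that contribute.

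Finally, tetramer binding at one concentration depends on avidity and on dissociation during washes. A fifth of the signal is a substantial defect at matched receptor density, but it need not mean fivefold weaker affinity.

I would conclude that the PLL domain is required for detectable binding of mouse TG2's C-terminal domains in this assay, and that both substitutions substantially impair binding beyond any effect on surface expression. You would have identified two residues that contribute, either by contacting TG2 or by supporting the local structure. If they are exposed and close together, part of the binding surface is the likeliest reading. Report them as retaining about 20% of wild-type tetramer binding at matched surface expression, after subtracting background.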